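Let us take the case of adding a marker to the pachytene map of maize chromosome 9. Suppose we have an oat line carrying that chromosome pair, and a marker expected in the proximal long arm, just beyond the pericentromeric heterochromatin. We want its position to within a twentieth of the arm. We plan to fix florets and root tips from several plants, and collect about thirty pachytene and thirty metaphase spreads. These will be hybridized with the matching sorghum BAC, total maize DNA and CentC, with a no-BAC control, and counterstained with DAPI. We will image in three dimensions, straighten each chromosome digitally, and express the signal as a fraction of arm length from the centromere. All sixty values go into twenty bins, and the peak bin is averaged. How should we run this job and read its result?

The two kinds of spread offer very different rulers. At pachytene, the long arm should be roughly 20 to 40 µm, making each bin 1 to 2 µm, comfortably above optical resolution of about 0.25 µm. At root-tip metaphase, it is only about 2 to 4 µm, so a bin is 0.1 to 0.2 µm, smaller than the signal itself.

Uneven contraction within pachytene could shift the fractional position, but among well-paired, mid-stage chromosomes I would expect a few percent of the arm at most. Plotting position against arm length will check that.

Uneven contraction between pachytene and metaphase is much larger. At pachytene, pericentromeric heterochromatin is already compact while euchromatin is extended. By metaphase, the euchromatin has shortened disproportionately, so the heterochromatin occupies more of the arm. Your marker, just beyond it, should then appear more distal, plausibly by a tenth of the arm or more, against your tolerance of a twentieth. Expressing position as a fraction cannot cancel this. Pooling would give a broad or double-peaked histogram, and its tallest bin could belong to either stage or to their overlap.

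Map from the pachytene spreads alone, and use the florets to collect more if needed. Accept signals that appear on both paired homologues within the maize-painted chromosome and are unlike anything in the no-BAC control. Measure from the CentC centre, and report the mean fraction and its confidence interval, using the histogram to identify stray signals. About thirty good spreads should meet your target. Keep metaphase spreads only to confirm the chromosome and arm.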